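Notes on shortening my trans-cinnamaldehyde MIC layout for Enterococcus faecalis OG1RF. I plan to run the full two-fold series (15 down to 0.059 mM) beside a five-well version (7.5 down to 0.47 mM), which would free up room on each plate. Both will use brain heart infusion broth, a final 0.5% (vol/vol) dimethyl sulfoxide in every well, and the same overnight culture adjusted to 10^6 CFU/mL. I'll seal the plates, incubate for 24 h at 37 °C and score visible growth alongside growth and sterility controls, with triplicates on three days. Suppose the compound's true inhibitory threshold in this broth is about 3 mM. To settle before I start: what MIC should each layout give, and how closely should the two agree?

I picture an OG1RF cell leaving its overnight culture and landing in fresh broth. Within minutes, cinnamaldehyde enters its membrane and begins reacting with proteins. At 1.875 mM, it lags but recovers, with plenty of time to cloud the well. At 3.75 mM, it stays inhibited. Some aldehyde will react with the broth overnight, but a 3 mM threshold in this broth already includes that loss.

Could the DMSO weaken the cell and exaggerate the compound's potency? I would expect inhibition to take several percent, far above my 0.5%. Every well also gets the same amount, so my growth control would reveal any substantial effect, and it couldn't separate the layouts.

Could the cell receive extra aldehyde as vapor from the 15 mM well, which only the full series contains? To change the reading, the 1.875 mM well would have to gain over 1 mM. Cinnamaldehyde smells strong, but it is high-boiling and stays overwhelmingly in the liquid, so that much transfer between sealed wells is implausible. The cells in the two deciding wells therefore experience essentially the same 24 hours in either layout.

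I expect both layouts to give an MIC of 3.75 mM, the first tested concentration above 3 mM. They should match exactly in most runs, with an occasional one-dilution difference, more likely toward 7.5 mM. The five-well series (7.5, 3.75, 1.875, 0.94 and 0.47 mM) brackets the endpoint on both sides, so I can use it to save room.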